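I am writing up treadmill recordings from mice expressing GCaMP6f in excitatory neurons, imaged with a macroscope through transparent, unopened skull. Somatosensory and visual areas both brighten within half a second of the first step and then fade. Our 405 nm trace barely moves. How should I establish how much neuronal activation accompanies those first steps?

Blood absorbs light, and through intact skull, running can make even ordinary GFP brighten rapidly and then fade. A quiet 405 nm trace cannot exclude this, because that wavelength probes tissue differently. Your plan should center on GFP-only mice matched in preparation, expression, optics, and pace. Analyze both groups alike, subtract the control curve, and count only a clear surplus as calcium. Swapping bone for glass should remove most spurious brightening, but the fading will persist. Evidence is limited to one laboratory, so your controls must settle the size.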